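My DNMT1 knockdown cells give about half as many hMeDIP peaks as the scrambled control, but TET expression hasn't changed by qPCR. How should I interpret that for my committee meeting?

The likeliest explanation is that the TETs have less substrate. All 5hmC is made from 5mC, so reducing maintenance methylation can lower 5hmC without any change in TET expression. Your two results are entirely compatible.

However, half as many peaks doesn't necessarily mean half as much 5hmC, and the main alternative is a difference in sequencing depth or IP efficiency. Before the meeting, downsample the libraries to equal numbers of unique reads, call peaks against matched inputs, and check replicate agreement. Then plot signal across the combined peak set, since many lost peaks may sit just below the threshold. Ordinary library normalisation can hide a global decrease, so scale to spike-ins if you included them.

Also confirm that your protocol denatures the DNA before the IP, as most do. DNMT1 loss should leave more 5hmC opposite unmodified C rather than 5mC, which can weaken antibody binding to duplex DNA. This may not hold for your antibody, but if the IP was native, retest a few lost peaks by hMeDIP-qPCR on denatured DNA with an IgG control.

The most useful experiment is LC-MS/MS for 5mC and 5hmC on the same DNA, usually a few hundred nanograms per sample, with three biological replicates. If both fall roughly together, that supports substrate loss. If 5hmC doesn't fall, suspect the IP or analysis, and if neither falls, also confirm the knockdown by western blot. If 5hmC falls much more than 5mC, check TET protein and activity, which qPCR doesn't measure. Denaturing dot blots with a dilution series and methylene blue loading control are a reasonable stopgap.

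For locus-level evidence, test five to ten lost peaks and a few retained ones by glucosylation followed by MspI/HpaII digestion and qPCR, which estimates both marks at CCGG sites. Paired bisulfite and oxidative bisulfite amplicons cover regions without those sites. When you repeat the hMeDIP, add spike-ins before the IP and include a second hairpin or a rescue. Record growth rates too, because DNMT1 loss can slow division, which itself affects 5hmC.

For the committee, I'd say: "DNMT1 knockdown gives about half as many detectable 5hmC peaks, with no change in TET transcripts. My working model is reduced 5mC substrate, which I'll test by measuring both marks globally and at affected loci."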